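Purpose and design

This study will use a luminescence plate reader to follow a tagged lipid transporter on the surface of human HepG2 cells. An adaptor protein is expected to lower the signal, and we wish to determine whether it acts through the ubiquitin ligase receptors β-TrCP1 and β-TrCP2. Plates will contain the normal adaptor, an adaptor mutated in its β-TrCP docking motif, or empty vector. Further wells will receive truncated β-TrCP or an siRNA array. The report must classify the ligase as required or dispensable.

Analysis and decision rules

Inhibition by the mutation and the truncated receptor will be scored together as "requires an intact motif", since both interfere with one site. An unchanged siRNA well will never be scored as "dispensable". Antagonism of tetherin by the HIV-1 protein Vpu survives β-TrCP siRNA in 293T cells, yet drops to roughly the motif mutant's level after double knockout in 293FT cells. Laboratories differ in their Vpu results, and the pattern isn't established for our adaptor. If it applies, the array would discard a necessary ligase, so we will test our cells directly.

1. We will deplete the paralogs singly and jointly, measure the remaining protein, and verify that a known β-TrCP-dependent process stops.
2. All three constructs will be read under each siRNA, including the control. Activity will equal 1 − (construct signal ÷ empty-vector signal under the same treatment).
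3. Transport function and total transporter will be measured separately from surface luminescence.
4. A fall to mutant activity will be confirmed with siRNA-resistant receptor. Anything higher will be recorded, with its size, as persisting after knockdown.
5. Our first follow-up to persistence will be deletion of both genes, with receptor add-back. This comparison will carry the most weight, and will again use the difference between normal and mutant adaptor.

A reviewer may ask, "Why would siRNA and the mutant disagree, and does your plan rely on knowing?" The cause is uncertain. Enough ligase might remain after siRNA, which would fit the Vpu knockout result, or the mutation and fragment might both shut out some other binding partner. The plan relies on neither explanation, because knockout removes the receptor while leaving the motif free. We will classify the ligase as required if deletion erases the normal adaptor's advantage and add-back restores it, and report support for a ligase-independent motif function if an advantage remains.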